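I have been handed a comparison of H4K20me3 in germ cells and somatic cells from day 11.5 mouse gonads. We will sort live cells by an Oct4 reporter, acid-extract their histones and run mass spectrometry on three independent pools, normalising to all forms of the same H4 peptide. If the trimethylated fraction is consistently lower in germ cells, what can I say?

A mark that drops in just one cell type can reflect unequal detection. In routinely fixed sections, these germ cells can look falsely empty beside normal neighbours, possibly because of altered epitope availability. That is why sections need 30 minutes of post-fixation at 37 °C, backed by nuclear spreads.

Such an error needs an antibody seeking its target in fixed nuclei. My measurement has neither antibody nor fixative, since the histones are extracted and their peptides identified by mass.

I can go ahead with the standard analysis and take the result at face value. Germ cells would have less H4K20me3 as a share of their total H4.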